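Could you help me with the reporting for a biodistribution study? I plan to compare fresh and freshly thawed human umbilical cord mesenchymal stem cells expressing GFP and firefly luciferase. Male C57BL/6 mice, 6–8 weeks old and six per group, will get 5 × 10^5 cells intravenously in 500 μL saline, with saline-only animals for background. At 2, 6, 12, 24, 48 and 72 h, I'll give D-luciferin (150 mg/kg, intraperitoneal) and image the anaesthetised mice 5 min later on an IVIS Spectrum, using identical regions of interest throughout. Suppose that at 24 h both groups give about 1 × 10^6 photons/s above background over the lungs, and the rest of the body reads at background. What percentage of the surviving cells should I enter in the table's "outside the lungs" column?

Bioluminescence imaging counts the photons that escape the mouse, so the signal per living cell depends on where that cell sits. Firefly light falls roughly tenfold or more per centimetre of tissue, blood-rich organs such as liver and spleen absorb it strongly, and C57BL/6 fur and pigment reduce it further.

Could that hide enough cells to matter? If the lungs were thousands of times brighter than the detection limit, perhaps not. But 1 × 10^6 photons/s is a modest signal, with background in an organ-sized region often roughly 10^4 to 10^5 photons/s. A substantial share of the survivors, lodged in the liver or scattered through spleen and marrow, could therefore read as background. Saline controls and identical regions don't tell you how much light was lost.

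So these data can't give you a percentage, and you shouldn't enter 0%. Write "not detected by in vivo imaging; percentage not determined", and report the lung flux separately. You can still compare lung signal between fresh and thawed cells, since both groups share the same light path.

To fill that column, take a separate cohort at 24 h and measure luciferase activity in homogenates of lungs, liver, spleen, kidneys, marrow and blood, calibrated against known cell numbers spiked into each tissue. Human Alu qPCR is a sensitive cross-check, although it also detects DNA from dead cells. Express the result as a percentage of the cells recovered from the tissues sampled.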